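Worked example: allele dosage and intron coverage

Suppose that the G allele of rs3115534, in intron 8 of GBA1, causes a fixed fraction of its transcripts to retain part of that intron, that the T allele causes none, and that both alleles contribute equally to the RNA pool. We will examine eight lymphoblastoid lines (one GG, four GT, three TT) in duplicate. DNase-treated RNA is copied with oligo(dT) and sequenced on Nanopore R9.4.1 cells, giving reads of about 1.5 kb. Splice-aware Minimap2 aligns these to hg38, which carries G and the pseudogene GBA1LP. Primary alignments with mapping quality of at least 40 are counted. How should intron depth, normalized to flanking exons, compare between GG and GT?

Normalized depth over the retained segment should be about twice as high in GG as in GT.

Let f be the fraction of G-derived transcripts that retain the segment. Every transcript covers the flanking exons, so the ratio of intron depth to exon depth estimates the retaining fraction of the whole pool. In GG, all transcripts come from G alleles, giving f. In GT, half do, giving f/2. For example, if f were 0.10, we would expect 0.10 in GG, 0.05 in GT and close to zero in TT. Normalization removes differences in sequencing depth and overall GBA1 expression.

The pseudogene deserves a moment's thought, because it is roughly 96% identical to GBA1 and misassigned reads could distort the ratio. However, a 1.5 kb read spans dozens of distinguishing positions, normally enough to place it correctly despite R9.4.1 errors, and the mapping quality filter removes ambiguous reads. The single reference difference at rs3115534 is likewise negligible in an alignment this long. Any 3′ bias from oligo(dT) priming acts on retaining transcripts similarly in both genotypes, so it may shift the estimate of f while largely preserving the comparison.

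With only one GG line and finite read counts, the measured ratio will not be exact, but the expected pattern for GG, GT and TT is 2:1:0.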